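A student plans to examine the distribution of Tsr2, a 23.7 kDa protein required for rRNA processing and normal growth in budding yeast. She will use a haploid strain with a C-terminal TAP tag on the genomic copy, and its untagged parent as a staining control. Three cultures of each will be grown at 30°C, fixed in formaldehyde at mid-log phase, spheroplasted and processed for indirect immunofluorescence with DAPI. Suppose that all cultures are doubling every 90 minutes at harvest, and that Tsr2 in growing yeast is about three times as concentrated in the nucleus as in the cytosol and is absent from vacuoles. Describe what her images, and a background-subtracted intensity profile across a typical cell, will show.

I first want to know whether the tagged protein will sit where native Tsr2 does. A TAP tag adds roughly 20 kDa, nearly doubling its mass, which could slow passage through nuclear pores or hinder an interaction. But this is the only copy in a haploid, Tsr2 is needed for normal growth, and the strain doubles in 90 minutes like its parent. That doesn't exclude a subtle shift, but a redistribution large enough to erase a threefold enrichment seems unlikely.

Next I wonder whether the pattern survives processing. A small protein could move or leak during spheroplasting, but the cells are fixed first, while growing, so most of it should already be crosslinked in place. The tag's protein A portion binds IgG, which simply adds signal where the fusion is, and the untagged parent reveals any nonspecific staining.

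Then I consider the optics. A yeast nucleus is roughly 2 μm across, well above the lateral resolution of about 0.25 μm, so it will be easily distinguished. Out-of-focus light will soften the contrast and partly fill in the vacuole. The larger cytosol may hold more Tsr2 in total, but local brightness mainly follows concentration, so the nucleus should still stand out.

I therefore expect tagged cells from all three cultures to show a bright nucleus overlapping the DAPI signal, perhaps extending slightly beyond it into the DAPI-poor nucleolus, with weaker, diffuse cytoplasmic staining and dark vacuoles wherever these are preserved. The parent should show only faint background. A background-subtracted line crossing both organelles will rise from about zero outside the cell to a cytosolic plateau, peak with DAPI at roughly two to three times that level, dip towards zero over the vacuole, and return to zero beyond the far edge.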